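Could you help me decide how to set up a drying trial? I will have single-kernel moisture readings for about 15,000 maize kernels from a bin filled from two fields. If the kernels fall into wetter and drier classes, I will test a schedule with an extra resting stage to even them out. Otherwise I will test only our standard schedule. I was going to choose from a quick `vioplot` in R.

Your choice hangs on counting peaks, and default `vioplot` can undercount them. Two equal Gaussian classes with means about 2.5 within-class standard deviations apart come out as one bulge, even at your sample size. You could drop the resting stage just when you need to test it.

Take the moisture readings before any rounding and run Hartigan's test, `diptest::dip.test(moisture)`. Make the deciding figure with `DataVisualizations::MDplot(moisture)`, counting only substantial peaks. Do this even if the fields contribute unevenly, although the detectable spacing is then not established.

Should the two disagree, apply both to simulated flat, one-class and two-class samples of 15,000, spacing the classes 2 to 3 standard deviations apart and repeating each setting about 100 times. Favour the method that makes fewer mistakes on shapes like yours.

If neither suggests several modes, note "no evidence of multimodality" and test the standard schedule alone. If you get a small p-value and separate peaks, report multimodal moisture, name the two functions, and include the resting stage.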